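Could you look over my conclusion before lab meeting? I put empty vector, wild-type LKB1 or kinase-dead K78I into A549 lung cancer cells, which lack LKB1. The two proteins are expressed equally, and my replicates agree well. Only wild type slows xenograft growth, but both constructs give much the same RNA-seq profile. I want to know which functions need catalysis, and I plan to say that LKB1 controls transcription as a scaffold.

Hold that claim, because K78I reportedly keeps roughly 10% activity. That can restore transcription, and even anti-PD-1 sensitivity in immunocompetent hosts, without slowing tumors. Add inactive D194A at matched expression, and compare phospho-SIK across all lines with an assay sensitive below 10% of wild type. Then repeat the RNA-seq. If D194A resembles empty vector, as expected, yet localizes and binds partners normally, transcription needs a little catalysis. Only rescue by D194A too would support scaffolding. At lab meeting, call K78I hypomorphic and describe your split as consistent with different activity thresholds.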